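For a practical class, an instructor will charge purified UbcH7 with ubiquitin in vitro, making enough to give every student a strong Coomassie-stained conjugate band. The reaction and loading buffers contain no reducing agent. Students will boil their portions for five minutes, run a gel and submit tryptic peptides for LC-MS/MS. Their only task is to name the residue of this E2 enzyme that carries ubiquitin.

Run the routine preparation as planned, and include cysteine among the residues searched for diglycine.

Question 1. Why is the routine preparation suitable here?

An E2 carries ubiquitin as a thioester on its active-site cysteine. Preparation becomes a problem when thiols such as DTT cleave that bond, or when a scarce serine-linked conjugate loses ubiquitin through heat or a long, mildly alkaline incubation. Scarce samples are therefore denatured at room temperature without thiols.

This class has an abundant E2 charged in vitro, and its buffers contain no thiols. Enough of such a conjugate survives five minutes of boiling, electrophoresis and in-gel digestion to be identified. Naming the residue does not require complete recovery, so the plan needs no additions.

Question 2. What should each student do at the bench?

The student boils the portion in the thiol-free SDS buffer for five minutes, separates it by SDS-PAGE and stains with Coomassie. The band to excise is the conjugate, which is about 8.5 kDa heavier than the free E2. After destaining, it is digested overnight with 10 ng/μL trypsin in 50 mM ammonium bicarbonate and 5% acetonitrile. Peptides are extracted with 50% acetonitrile and 5% formic acid, dried and redissolved for ordinary LC-MS/MS. As in other diglycine mapping, iodoacetamide is left out because two of its adducts together mimic the remnant.

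Question 3. How do the spectra identify the residue?

Trypsin removes most of ubiquitin but leaves two glycines at the attachment site, adding 114.0429 Da. The student sets this as a variable modification on lysine, cysteine, serine and threonine, and includes precursors with three and four charges. The precursor mass shows that a peptide is modified, and fragments on either side of the site show which residue bears the addition. When they place it on cysteine, the student should report that cysteine as the site of thioester-linked ubiquitin.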